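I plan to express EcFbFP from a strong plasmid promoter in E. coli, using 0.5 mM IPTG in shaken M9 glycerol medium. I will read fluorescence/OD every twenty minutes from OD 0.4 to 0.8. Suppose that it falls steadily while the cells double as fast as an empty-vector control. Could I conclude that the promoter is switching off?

The obvious worry is that expression is making the cells sick, but normal growth would argue against that. The harder problem is that you want a rate and are measuring what has survived. Something made briskly can still be scarce if it is cleared briskly. Microscopists rarely catch the receptor IL-10RB in the cell's autophagy compartments unless they slow its traffic, probably because each stay is so short.

In your cells the promoter supplies reporter, while growth dilutes it and degradation clears it. With strong expression in minimal medium, above all with glycerol, EcFbFP and PpFbFP can show your supposed decline under a steady promoter. Degradation is one contributor, and new protein may also stay dark for lack of flavin. So you could be describing a shutdown that never occurs.

Use iLOV, and run YFP or GFP beside it aerobically with the same promoter, vector, host, medium and IPTG. Subtract the fluorescence/OD of nonexpressing cells and compare slopes during exponential growth. Assign a fall to the promoter only if the benchmark falls with it.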